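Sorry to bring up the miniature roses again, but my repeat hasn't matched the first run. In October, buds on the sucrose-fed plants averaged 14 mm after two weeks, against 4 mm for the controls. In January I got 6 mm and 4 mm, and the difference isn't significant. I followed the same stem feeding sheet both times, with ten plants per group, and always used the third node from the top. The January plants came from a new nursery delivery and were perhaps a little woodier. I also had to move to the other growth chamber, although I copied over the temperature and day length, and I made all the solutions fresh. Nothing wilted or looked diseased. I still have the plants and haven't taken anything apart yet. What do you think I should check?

I'd first check whether the January plants actually took up the sucrose. Your controls grew the same both times, and woodier stems could easily have made the feed shallower, looser or quicker to block.

Leave everything attached and look for dry or crusted connections and leaks. Add food dye to several reservoirs and weigh them over 24 to 48 hours alongside a plantless blank. Then section two or three stems at the feeding site and the bud. Dye confined to the wound means poor delivery, so refit into softer stem, reach the xylem and seal against drying. Blockage now won't prove it failed early, so compare any refill records too.

If your sheet uses cotton wicks at about 300 mM or more, sucrose can crystallize even on protected thread, perhaps sooner in a drier chamber. In that case, keep the concentration and feed both groups through that node's leaf. Remove all but the two basal leaflets, immediately immerse the cut rachis (central stalk) in solution, and recut 0.5 cm after a week.

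If dye reaches the node, the buds were probably more dormant. The third node on an older shoot can be at quite a different stage, and winter nursery conditions or growth retardants could contribute, so ask the supplier. Cut a few spare shoots just above that node. If the buds barely move in 7 to 10 days, prune the plants and repeat on fresh growth, matched for stage and diameter.

The chamber comes third. Measure light, humidity and temperature at plant height, since these affect uptake and sugar supply, and dim light can keep rose buds from responding to sucrose. If they differ, split the next batch between both chambers, with fed plants and controls in each.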